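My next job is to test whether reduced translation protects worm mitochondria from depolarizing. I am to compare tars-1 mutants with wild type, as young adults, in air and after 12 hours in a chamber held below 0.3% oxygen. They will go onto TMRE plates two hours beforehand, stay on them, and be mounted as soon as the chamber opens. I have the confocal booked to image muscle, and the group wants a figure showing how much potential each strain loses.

Ordinarily I would average all the TMRE fluorescence and call it potential, but here that would include structures whose abundance differs between my groups. After hypoxia this severe, TMRE stains puncta even in wild type. In muscle, nearly all coincide with aggregates of a GFP-tagged mitochondrial protein. They are few in air and much reduced or absent in hypoxic tars-1.

I can't just mask them, because why they hold dye is unknown. TMRE may bind aggregated material, in which case keeping them could hide depolarization in wild type. They may instead be condensed mitochondria or subdomains that remain polarized, in which case removing them could create apparent depolarization. Overlap with an aggregate reporter wouldn't tell me which.

First I'll have someone code the files, and I'll count puncta in both strains under both conditions. A 63× objective with 8× zoom and ten-slice stacks is workable, with counts made per field on maximum projections. The counts get their own panel, separate from intensity. If puncta turn out to be rare in every group, I need no correction.

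If they are common in any group, I'll do the step that matters most, which is to calculate the group differences twice, once with puncta and once without. The detection settings must be the same for all four groups. If my conclusion about tars-1 holds both ways, I'll present both analyses and stop.

If it changes, I'll apply FCCP to hypoxic animals. I must see ordinary mitochondrial staining collapse before I interpret what happens to the puncta. If they persist, that supports exclusion, and I'll try it as the correction. If they vanish, they may be real potential signal. In that case the figure will show both results, and I'll tell the group that the change in potential is unresolved.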